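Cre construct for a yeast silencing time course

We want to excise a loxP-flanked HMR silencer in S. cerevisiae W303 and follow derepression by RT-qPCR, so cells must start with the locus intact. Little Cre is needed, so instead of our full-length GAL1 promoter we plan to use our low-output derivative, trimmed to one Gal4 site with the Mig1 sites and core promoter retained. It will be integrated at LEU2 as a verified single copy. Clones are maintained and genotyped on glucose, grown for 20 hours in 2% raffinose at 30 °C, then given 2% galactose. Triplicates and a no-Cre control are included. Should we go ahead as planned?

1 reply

Excision is irreversible, so what counts is how much Cre a cell sees in total before you add galactose. Twenty hours in raffinose is roughly eight to ten generations. A leak that recombines just 2% of cells per generation would leave about 15–18% already excised at time zero. Since an unsilenced HMR can produce a hundred times more transcript than a silent one, even 1% of such cells could double your baseline.

Glucose maintenance worries me little, because you kept the Mig1 sites and Gal4 is itself scarce there. That also means clean genotyping on glucose says nothing about the preculture. The verified single copy removes copy-number variation, and one Gal4 site will probably make enough Cre on induction, as only two loxP sites need to be occupied.

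The part I would stay with is what keeps the promoter off in raffinose. Mig1 repression is largely lifted, Gal4 sits on the DNA, and you depend on Gal80 masking it. At the native promoter, Gal80 dimers on neighbouring Gal4 molecules stabilise one another, which helps make the off state so tight. A lone site loses that cooperation. Your derivative can therefore be weaker in galactose yet leakier in raffinose, and its low induced output is no assurance of low basal activity. Cells that excise early would also have had hours to derepress, blurring exactly the kinetics you want.

Triplicates would reproduce that leak faithfully. The no-Cre strain would reveal a raised baseline, but only after you had spent the experiment, and surplus Cre after induction costs you little while helping to synchronise excision.

I would build it with the full-length GAL1 promoter instead. As the one precaution, run qPCR for the excision junction on cells taken at the end of the raffinose growth before committing to the time course. I can't say how large the trimmed promoter's leak would be, but I am fairly sure it is the riskier choice.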